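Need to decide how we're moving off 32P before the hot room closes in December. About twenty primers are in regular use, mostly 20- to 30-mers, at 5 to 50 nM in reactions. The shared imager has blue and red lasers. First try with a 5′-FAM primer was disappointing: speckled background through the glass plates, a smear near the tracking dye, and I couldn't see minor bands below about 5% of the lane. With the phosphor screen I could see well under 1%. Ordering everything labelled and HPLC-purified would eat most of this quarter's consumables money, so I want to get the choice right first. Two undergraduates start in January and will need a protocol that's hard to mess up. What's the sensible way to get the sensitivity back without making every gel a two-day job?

I'd switch to 5′-Cy5 and the red laser, where glass and gels give much less background. Order just one HPLC-purified primer first. Detecting 1% is realistic at your higher concentrations, but may be marginal at 5 nM.

Your FAM smear was probably tracking dye, and the speckles dust or dried urea, so build these steps into the protocol:

- Quench with an equal volume of 95% formamide and 25 mM EDTA, keeping EDTA above magnesium. Omit bromophenol blue and xylene cyanol, which fluoresce in the red channel, and run them in a distant lane.
- Use filtered gel mix, low-fluorescence plates and powder-free gloves.
- Heat for three minutes at 95 °C, flush the wells, and load 5 to 10 µL on a prerun 15 to 20% urea gel.
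- Rinse and dry the outside of the plates, then scan immediately at 100 µm, focused on the gel, with the strongest band just below saturation. No drying or exposure is needed.
- Keep primers frozen in small aliquots, away from light.

Before ordering more, run a dilution series representing 5% down to 0.2% of a normal lane. Loading 10 µL of a quenched 5 nM reaction gives 25 fmol, so you need to see 0.25 fmol for a 1% band. If you fall short, scan the gel off the glass, then try loading more. Also compare one time course with 32P while you still can, to check that the dye leaves the kinetics alone.

Then buy your four or five busiest primers and spread the rest over later quarters. Where possible, share one labelled primer among several unlabelled templates.

FAM is cheaper and worth keeping if it passes the same dilution test after this cleanup, which you can try now. For experiments that must get well below 1% at 5 nM, try FAM samples on a core facility's capillary sequencer, at the cost of a fee and some waiting.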